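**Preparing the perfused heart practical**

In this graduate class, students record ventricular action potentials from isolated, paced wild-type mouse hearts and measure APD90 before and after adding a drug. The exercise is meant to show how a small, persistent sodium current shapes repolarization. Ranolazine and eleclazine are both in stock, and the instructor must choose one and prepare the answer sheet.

1. Build the demonstration around eleclazine, the more selective blocker. At 10 µM it shortens APD90 in wild-type mouse myocytes, suggesting that basal late sodium current matters.
2. Do not promise shortening with ranolazine. At 30 µM it inhibits that current yet prolongs myocyte APD90, probably through targets other than IKr, which is minimal in mice.
3. Rehearse at the class pacing rate, comparing changes from baseline with drug and with vehicle before writing the answers. These expectations come from limited work in isolated cells at 1 Hz, and whole hearts may differ.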